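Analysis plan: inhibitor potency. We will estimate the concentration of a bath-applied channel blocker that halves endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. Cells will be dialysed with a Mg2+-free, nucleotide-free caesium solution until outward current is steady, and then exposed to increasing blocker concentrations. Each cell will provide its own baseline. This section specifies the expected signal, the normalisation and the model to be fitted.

The expected signal will be the full plateau current normally obtained with this internal solution. A reduction would be needed if the pipette supplied millimolar MgATP, which inhibits native current in these cells despite partial protection by TRPM6. Here, baseline is measured after dialysis without Mg2+ or nucleotide, so no such allowance applies.

We will measure leak-subtracted current at +80 mV and define baseline as the mean of the last five sweeps before the first application. The steady response at each concentration will be divided by that baseline. Time-matched vehicle recordings will show any rundown, and cells failing the preset seal or series resistance criteria will be excluded.

We will fit the remaining fraction as b + (1 − b) / (1 + (C/IC50)^h), where C is blocker concentration, h is the Hill coefficient and b is the unblocked fraction. Log IC50 will be summarised across independent cultures with a 95% confidence interval. Sample size will come from our routine recordings in this solution, and potency will be reported for these recording conditions without further adjustment.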